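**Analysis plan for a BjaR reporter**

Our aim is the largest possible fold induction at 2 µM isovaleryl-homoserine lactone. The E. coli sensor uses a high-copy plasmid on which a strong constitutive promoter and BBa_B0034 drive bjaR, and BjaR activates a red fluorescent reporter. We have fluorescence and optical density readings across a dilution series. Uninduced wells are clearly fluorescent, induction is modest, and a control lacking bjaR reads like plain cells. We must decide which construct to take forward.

A hasty report would mistake this modest induction for BjaR's limit, when excess activator probably raises baseline and depresses output. We will therefore cut BjaR translation about a hundredfold with BBa_B0033, and further with an inefficient start codon, holding reporter translation constant. Because gains may vary between strains, we will fit Hill curves to both variants and the original, comparing baselines and plateaus separately. We will select the highest induced-to-baseline ratio whose baseline exceeds autofluorescence. A higher half-maximal concentration (EC50) is acceptable while 2 µM remains at least EC50 × 19^(1/h), where h is the Hill coefficient.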